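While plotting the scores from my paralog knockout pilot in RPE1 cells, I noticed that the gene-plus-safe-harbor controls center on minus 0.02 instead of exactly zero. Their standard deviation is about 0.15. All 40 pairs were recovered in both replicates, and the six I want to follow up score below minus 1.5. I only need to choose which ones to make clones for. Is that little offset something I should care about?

No, go ahead and make the clones. An offset of minus 0.02 is only about an eighth of your control standard deviation, while your six hits sit roughly ten standard deviations or more below the controls. Subtracting it would change neither the ranking nor your choice.

If you can't pursue all six, favor pairs where several guide combinations agree and both single knockouts grow well. For the cloning itself, a few things will save you time:

- Make the single knockouts first, because doubles scoring this low may never grow into clones. Keep two or three independent clones per gene, ideally from different guides.
- Confirm the edits by sequencing, and check protein loss where you have an antibody that distinguishes the paralogs.
- Add the second guide to each single knockout and to parental cells, then follow growth or fluorescent competition for about two weeks alongside a safe-harbor guide.
- Genotype any healthy doubles carefully, since survivors often retain an in-frame allele. If you need a stable line for a lethal pair, use a degron or inducible knockdown for the second gene.

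Check your line's drug resistance before choosing vectors, as standard hTERT RPE1 cells are already resistant to hygromycin and often to puromycin.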